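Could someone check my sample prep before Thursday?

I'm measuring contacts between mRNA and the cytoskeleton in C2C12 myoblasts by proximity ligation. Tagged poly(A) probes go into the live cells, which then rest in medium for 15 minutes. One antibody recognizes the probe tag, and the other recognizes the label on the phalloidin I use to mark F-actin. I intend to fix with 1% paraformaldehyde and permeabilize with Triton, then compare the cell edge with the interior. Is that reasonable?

Yes, go ahead. Paraformaldehyde is a concern when the partner is antibody-detected vimentin, where it can yield less ligation signal than methanol and acetone despite normal staining. With probes already hybridized in live cells, you fix to suit the protein side of the pair. Yours is F-actin marked with phalloidin, and methanol disrupts phalloidin binding, so paraformaldehyde is the right choice. Use it at 1% in PBS for 10 minutes, follow with 0.2% Triton X-100 for 5 minutes, and compare puncta per unit probe volume between your two regions.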